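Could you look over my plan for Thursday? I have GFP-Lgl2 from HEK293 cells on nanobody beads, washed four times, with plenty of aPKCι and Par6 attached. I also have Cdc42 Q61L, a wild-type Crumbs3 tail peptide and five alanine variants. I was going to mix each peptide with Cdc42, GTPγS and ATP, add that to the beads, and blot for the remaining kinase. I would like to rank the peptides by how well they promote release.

Load the beads with Mg-ADP first. Washed complexes act mostly nucleotide-free, so ATP alone will release most of your kinase within minutes, skipping the ADP departure that Cdc42 and Crumbs apparently accelerate. Try 10–15 minutes in 10 µM ADP with 10 mM MgCl2. Then, at 16 °C, add regulators followed immediately by 100 µM ATP, and compare initial release rates from a 15-minute time course. Ranking variants this way is untested, so first check that loading suppresses ATP-only release and that wild-type peptide with Cdc42 brings it back.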